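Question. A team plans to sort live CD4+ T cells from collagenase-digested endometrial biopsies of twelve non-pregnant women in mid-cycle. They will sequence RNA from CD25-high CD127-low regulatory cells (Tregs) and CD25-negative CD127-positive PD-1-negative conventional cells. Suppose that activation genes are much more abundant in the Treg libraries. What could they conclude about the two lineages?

Model answer. Both groups must meet fixed criteria before their identity is examined independently. When criteria describe only the classic form of a class, variants are eliminated and the remainder overstates the expected distinction. In malaria research, requiring an adhesion gene to be wholly silent in non-adhering parasites can eliminate the true gene, which they transcribe weakly.

Here the conventional gate selects resting cells, while the Treg gate excludes any Tregs bearing CD127. The fractions would differ, but the team could not conclude that activation is peculiar to Tregs.

In term decidua, some Tregs do express CD127, and PD-1-high FOXP3-negative cells are probably conventional effectors. The advice there is to sort CD25-high CD26-low Tregs and CD25-low/intermediate conventional cells, leaving CD25/CD127 gating to blood. Results are mixed even in decidua, so for endometrium this is only a suspicion.

To settle it, the team should surface-stain spare digests from several donors, fix them, and stain for FOXP3 and Helios. They should compare purity and recovery of double-positive cells under the CD26 and CD127 gates, adopt the better one, and test whether the activation difference survives against conventional cells taken without CD127 or PD-1 restrictions.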